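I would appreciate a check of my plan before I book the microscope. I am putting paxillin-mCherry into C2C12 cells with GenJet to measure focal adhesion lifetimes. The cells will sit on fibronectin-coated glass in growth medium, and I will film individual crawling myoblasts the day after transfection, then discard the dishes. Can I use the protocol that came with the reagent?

The standard protocol transfects freshly trypsinized cells in suspension, and its weakness is that they subsequently form myotubes poorly. People who need myotubes should therefore treat an attached monolayer at about 95% confluence and begin differentiation the same day. Your experiment ends with single myoblasts in growth medium, so poor fusion costs you nothing, and a confluent sheet would leave them no room to crawl. Go ahead with the standard protocol.

1. Prepare the DNA and GenJet in serum-free medium at the supplier's amounts.
2. Detach the cells and incubate them with the complexes as directed.
3. Plate them on your coated glass at two or three densities, so that at least one dish has well-separated cells.
4. Replace the growth medium once they have attached.
5. Film the next day at 37°C, keeping the exposure and frame interval fixed.

Choose well-spread cells with modest fluorescence, because excess paxillin can alter adhesion behavior. Calculate each lifetime from the frames in which that adhesion appears and disappears.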